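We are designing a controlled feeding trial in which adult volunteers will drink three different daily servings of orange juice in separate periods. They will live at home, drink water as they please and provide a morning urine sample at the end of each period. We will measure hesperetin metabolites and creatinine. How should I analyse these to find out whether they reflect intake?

Compare raw and creatinine-adjusted concentrations before dropping any dilution correction. Such corrections do not always help: in uniformly housed rats given pesticide mixtures, converting 24-hour concentration to amount improves the dose fit little, if at all. That has not been established for people or spot samples, and your volunteers' hydration will vary.

Divide each metabolite's concentration by creatinine. Then assess both versions on linear fit, rank correlation and separation of adjacent servings, allowing for repeated measurements. Keep the creatinine assay, and write both analyses into your protocol.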